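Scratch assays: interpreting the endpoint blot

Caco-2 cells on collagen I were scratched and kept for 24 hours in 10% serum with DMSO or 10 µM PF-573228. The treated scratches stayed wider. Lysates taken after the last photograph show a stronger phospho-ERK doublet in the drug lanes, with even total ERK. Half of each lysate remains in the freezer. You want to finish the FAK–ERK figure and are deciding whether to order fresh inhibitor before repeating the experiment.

**Likely explanation.** The stronger doublet may be a real response. In this line, even partial FAK inhibition with PF-573228 can be accompanied by a phospho-ERK rise that starts within an hour and reaches roughly twice control a day later. Using ERK as a proxy for FAK would make good drug look spoiled.

**First check.** Probe the frozen lysates for FAK-pY397 and total FAK. If their ratio is below vehicle, the inhibitor is acting and the ERK result gives you no reason to replace it.

**For the repeat:**

1. Lyse drug and DMSO wells together at about one hour and again at 24 hours. Your present blot cannot tell an immediate rise from a dip and rebound. Copy the scratch assay's additions and medium changes exactly.
2. Probe both kinases in all lanes. A MEK inhibitor control such as PD98059 can itself increase pY397.
3. Take phospho over total for each sample, then divide by that ratio in the matching DMSO sample. Test two-sided, and let pilot variability set the number of repeats. Late ERK tends to scatter most.
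4. Where a treatment lowers the signal early but raises it late, add harvests and photographs in between. Slower closure with PD98059, for instance, may reflect only the initial blockade.
5. Run several PF-573228 concentrations, plus FAK siRNA or an unrelated FAK inhibitor. A rise shared across approaches points to FAK, whereas one confined to high PF-573228 suggests another target.

**Before writing the legend.** Describe the increase without claiming feedback, because mechanisms such as reduced ERK phosphatase expression are untested. Reports elsewhere disagree on direction, and FAK inhibitors lower phospho-ERK or leave it unchanged in some other cells. Density and serum may matter too, so rely on your own early and late blots.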